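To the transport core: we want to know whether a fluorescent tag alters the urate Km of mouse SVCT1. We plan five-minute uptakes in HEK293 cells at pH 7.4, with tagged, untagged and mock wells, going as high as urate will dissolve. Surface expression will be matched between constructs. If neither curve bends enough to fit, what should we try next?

Unequal expression would be most people's concern, but you are matching it.

Your real limit is a concentration ceiling set by the buffer. People tend to accept such ceilings because the alternatives look damaging on paper, although a predicted loss of activity may never materialise. Here, pH 10 would dissolve enough urate, but charging for dianion formation and stress suggests losing over half your signal. Believe that, and your comparison goes unmade.

SVCT1 actually keeps roughly its full urate uptake over five minutes at pH 10. The reason is unknown, so the tagged version needs its own check. Send us both constructs and mock cells for a 10 µM tracer comparison at pH 7.4 and 10, sodium matched, with 20 mM CAPS in the latter. If both net clearance ratios are near one, with linear uptake and intact cells, we'll run to 1.5 mM in alkali and compare the Km values at pH 10.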